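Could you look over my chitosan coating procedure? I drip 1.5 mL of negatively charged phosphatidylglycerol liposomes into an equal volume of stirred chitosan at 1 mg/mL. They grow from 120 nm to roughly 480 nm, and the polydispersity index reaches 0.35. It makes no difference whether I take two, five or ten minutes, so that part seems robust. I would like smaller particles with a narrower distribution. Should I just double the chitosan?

Try adding the liposomes within seconds first. Your three timings may agree because each lets coated, now positive vesicles bind negative newcomers. Using excess chitosan stirred at 1000 rpm, make replicate batches by your usual drip, a six-second addition and a single rapid squirt. Pick the one with consistently lowest size and polydispersity, and rule out timing only if the squirt also fails. The benefit is unconfirmed for chitosan, so this check matters. If aggregates persist, vary chitosan in both directions, changing nothing else. A shortage promotes clumping, but doubling it could broaden your distribution.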